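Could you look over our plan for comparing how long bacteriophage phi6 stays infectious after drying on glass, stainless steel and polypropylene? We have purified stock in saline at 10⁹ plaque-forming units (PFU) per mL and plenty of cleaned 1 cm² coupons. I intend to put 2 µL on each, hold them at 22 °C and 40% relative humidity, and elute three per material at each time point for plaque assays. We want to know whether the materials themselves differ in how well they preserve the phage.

Most people would start with identical drops, as you have. However, saline spreads on clean glass and beads on polypropylene, packing the same dose into perhaps a fifth of the area. Denser deposits stay detectable longer, so polypropylene could come out severalfold ahead through geometry alone. You need to match PFU per wetted area.

1. Photograph a 2 µL saline drop on each material beside a scale, and measure its footprint.
2. Calculate density as concentration × volume / wetted area. The coupon's area plays no part.
3. Choose one density that starts every material several logs above detection. Preferably, spread the same dose and volume over the same marked area, checking that the liquid neither retracts nor escapes.
4. If it will not stay put, set each concentration to target density × footprint / drop volume. For 10⁴ PFU/mm², a 3 mm² footprint needs 1.5 × 10⁴ PFU/µL, while a 10 mm² footprint needs 5 × 10⁴ PFU/µL. Report total doses and drying times, since both will differ.
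5. Add a tenfold lower density on every material to measure how much density matters in your system.
6. Keep temperature and humidity fixed, and sample from deposition until titers fall below detection. Fit log titer against log time, excluding time zero and allowing curvature. Report when each curve crosses a common detection limit, with confidence intervals.
7. Plot log survival time against log density. A shared curve suggests that density explains the ranking, while separation at matched density suggests other material effects.
8. On one material, check that two dose and area combinations of equal density give similar survival.

The support for this comes from purified virus in saline on glass and coated glass, so steel and polypropylene are extrapolations. Density has also not been fully separated from drying speed.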